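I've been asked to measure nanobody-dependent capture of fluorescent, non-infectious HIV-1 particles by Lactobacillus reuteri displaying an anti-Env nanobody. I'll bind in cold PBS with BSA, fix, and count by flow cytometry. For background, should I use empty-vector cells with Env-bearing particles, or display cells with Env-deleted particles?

The second choice swaps in a different material and trusts it to be passive. If a reference is active itself, subtraction takes away part of the real effect. Antiviral coatings can look useless beside bare steel, because prolonged wet contact with steel already depletes some viruses. Adhesive Env-deleted particles would be my steel, and I'd undervalue the nanobody.

On L. rhamnosus they can stick more than Env-bearing particles, probably through producer-cell glycoproteins binding lectins, and 50 mM methyl-α-D-mannopyranoside removes most of that binding while sparing capture. I can only suspect this for L. reuteri. So I'll subtract empty-vector cells, and first try both particles on both strains, with and without sugar. I'll keep the sugar in every tube if Env-deleted labelling drops and capture holds.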